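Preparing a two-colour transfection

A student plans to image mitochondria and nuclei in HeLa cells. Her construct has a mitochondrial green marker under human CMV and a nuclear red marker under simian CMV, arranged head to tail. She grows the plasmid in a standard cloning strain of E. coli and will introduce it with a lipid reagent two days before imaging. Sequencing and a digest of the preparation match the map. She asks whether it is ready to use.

It is ready. Tandem human and simian CMV promoters become a concern when they are propagated in an adenoviral vector. There they can recombine despite their modest identity and delete the intervening gene, so one should be exchanged for an unrelated promoter such as EF1α. This construct passes straight from bacteria into a transient transfection, with no virus growth. Even duplicate CMV promoters can propagate stably in plasmids, and she has checked the actual DNA that the cells will receive. She should keep both promoters, measure the DNA concentration and transfect as usual.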